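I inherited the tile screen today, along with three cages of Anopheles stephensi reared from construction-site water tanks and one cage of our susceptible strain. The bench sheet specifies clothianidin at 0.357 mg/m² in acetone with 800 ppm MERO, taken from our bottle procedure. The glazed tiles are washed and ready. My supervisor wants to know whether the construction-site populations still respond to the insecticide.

A quick run could have me calling every cage resistant. Area conversion is adequate for plain acetone recipes, but insecticides needing MERO can be some 10–200 times weaker on tiles. Clothianidin also depends much more heavily on MERO concentration there, so I will settle that first, trying 2000 ppm with MERO-only controls. Holding it constant, I will test the susceptible strain in fivefold steps from 500 to about 0.006 mg/m². The expected gap is only loosely established, so my own curve must set the provisional dose, with standard bottles supporting anything I report.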